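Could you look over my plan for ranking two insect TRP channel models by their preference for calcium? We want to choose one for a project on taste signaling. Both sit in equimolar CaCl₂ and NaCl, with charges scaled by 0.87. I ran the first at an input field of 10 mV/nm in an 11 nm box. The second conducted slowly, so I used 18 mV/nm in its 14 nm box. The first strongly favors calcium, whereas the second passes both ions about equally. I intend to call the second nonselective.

Hold that label until you have rerun the second channel at the first one's voltage. Effective voltage is V = fELz, the product of charge scaling, input field and box height. Your runs were at about 96 and 219 mV. Where selectivity depends on calcium blocking sodium, that difference alone can turn a strong simulated preference into almost none.

1. Set the second channel's field to 7.9 mV/nm, which gives about 96 mV. Collect events through longer runs and more replicates.
2. Run both channels in NaCl alone at that voltage. Calculate sodium conductance as Nq/(tV), for N crossings in time t with unscaled charge q. Compare conductance and filter occupancy with those in the mixtures to see whether calcium blocks.
3. Rank the channels using only the matched runs, with raw counts and 95% intervals. A handful of sodium crossings leaves a ratio uncertain severalfold.
4. Report the 219 mV result separately.

The evidence for this collapse covers few channel models, and your threshold may differ. The second channel could really be nonselective, and the matched runs will test that for your model.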